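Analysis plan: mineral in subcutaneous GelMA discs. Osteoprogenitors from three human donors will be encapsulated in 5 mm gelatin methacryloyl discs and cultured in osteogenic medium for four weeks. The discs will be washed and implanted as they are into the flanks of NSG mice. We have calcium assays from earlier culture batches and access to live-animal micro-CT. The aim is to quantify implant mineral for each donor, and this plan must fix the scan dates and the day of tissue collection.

Animals will be scanned at weeks 1, 2 and 3, with tissue collected by week 3. A later endpoint might seem to offer more signal, but without an osteoinductive factor, precultured mineral can resorb, leaving little or none from about week 5. All three donors could then appear negative.

1. We will confirm that no BMP-2 is added at implantation. Published schedules will inform ours only through groups that also lacked it, which will often be the controls.

2. Osteogenic medium will include a supersaturated calcium and phosphate treatment for the first three days of induction, to make the discs detectable early. Each disc will undergo CT before surgery. This establishes visibility and a baseline, but does not predict persistence.

3. Because the expected window rests on limited evidence and may vary with donor, gel and mineral load, a small pilot covering all donors will be scanned weekly through week 5. Every scan will use the same settings, a fixed threshold and a hydroxyapatite phantom.

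4. For each implant, we will calculate mineral content as mineralized volume multiplied by mean mineral density. Retention will be that content divided by the same implant's baseline content. We will not assume that retention rises or peaks in any particular week.

5. The main experiment will end by week 3, or sooner if pilot retention has already fallen substantially by then. Donors will be compared at the same time point, and explant histology will confirm the mineral.

6. If the project comes to require a lasting target, trabecular bone or marrow, we will add BMP-2 at implantation in a new cohort. Host cells may then contribute mineral, and the supersaturated medium can precipitate it chemically, so we will verify its origin before attributing it to the donor cells.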